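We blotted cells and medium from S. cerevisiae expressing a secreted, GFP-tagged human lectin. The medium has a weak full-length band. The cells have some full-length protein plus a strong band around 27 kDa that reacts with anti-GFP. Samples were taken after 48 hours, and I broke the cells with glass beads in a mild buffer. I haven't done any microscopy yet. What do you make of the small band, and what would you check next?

The 27 kDa band is most likely free GFP left after the fusion was degraded in the vacuole. Yeast often diverts poorly folded secretory proteins there, and the GFP barrel survives while its partner is digested. The other main possibility is cleavage after lysis, since 48-hour cells are rich in vacuolar proteases that a mild buffer leaves active. Cutting in the Golgi by Kex2 is less likely, because that should put free GFP in the medium.

First, harvest cells straight into cold 10 to 20% TCA, bead-beat them in it, and blot beside your usual lysate, including log-phase and 24-hour samples. If the band largely disappears with TCA, it formed in the tube, and you only need to change the extraction. Look at live cells the same day with FM4-64 or CMAC. Vacuolar fluorescence supports degradation in the cell, whereas perinuclear and cortical rings indicate ER retention. Acid dims GFP, so a dark vacuole isn't conclusive.

If the cleavage is real, harvest earlier, grow at 20 to 25 °C and lower the expression level. A pep4 deletion should reduce the band and confirm the route, though it may not improve secretion. For that, try a vps10 deletion, or replace GFP with a small tag. Also wash some intact cells with the lectin's competing sugar, since a mannose binder in particular can stick to the wall after secretion.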